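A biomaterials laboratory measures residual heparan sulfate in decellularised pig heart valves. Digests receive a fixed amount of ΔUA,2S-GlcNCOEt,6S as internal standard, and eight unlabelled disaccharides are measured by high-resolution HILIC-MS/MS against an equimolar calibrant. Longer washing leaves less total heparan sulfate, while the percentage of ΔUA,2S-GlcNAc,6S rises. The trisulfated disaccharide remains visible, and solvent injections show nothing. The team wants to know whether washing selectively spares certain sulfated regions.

Question 1. What must be excluded before the enrichment is believed?

Answer. The team must exclude background from the internal standard, which closely resembles the apparently enriched analyte. A constant contribution takes a growing share as real material declines, and solvent blanks cannot reveal it. It can leave this analyte needing perhaps ten times more material than the others, including the less stable trisulfated one. That estimate has little evidence behind it, so the team must measure its own floor.

Question 2. How can the source be identified and reduced?

Answer. Run solvent and replicate standard-only blanks before concentrated calibrants, viewing every analyte's transitions. Vary the spike to see whether background follows it. Also dilute one digest at constant spike, since a rising share there cannot result from washing.

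Compare any blank peak with authentic ΔUA,2S-GlcNAc,6S. The same retention and fragment ratios point to an impurity, and no resolving power separates identical molecules. Try less spike, another lot or another standard. If the peak instead tracks the internal standard's retention, suspect co-isolation or in-source products and alter the isolation window, fragments or gradient. Settle on the smallest spike giving precise areas, matched across samples and calibrants. If the blanks are clean, examine sulfate loss, adducts, adsorption and matrix suppression.

Question 3. How should the valves then be quantified?

Answer. Divide each analyte's summed fragment area by the internal standard's area to get R. Fit R against amount, with several levels from 0.025 to 0.25 pmol, looking for a positive intercept or plateau before correction. Taking s as the standard deviation of R in spiked blanks, estimate detection at 3.3s/slope and quantification at 10s/slope, then confirm with replicate low standards.

For semi-quantitative results from one calibrant well above background, use amount = calibrant amount × (R_sample − R_blank)/(R_calibrant − R_blank). Record blank-like signals as not detected, and only then compare washing times. Recheck whenever the lot, spike or instrument changes.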